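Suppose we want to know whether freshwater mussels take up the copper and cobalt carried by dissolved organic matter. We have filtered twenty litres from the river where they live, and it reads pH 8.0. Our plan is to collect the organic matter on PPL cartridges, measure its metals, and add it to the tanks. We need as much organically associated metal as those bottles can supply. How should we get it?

At pH 8, most organic ligands are charged and slip through the cartridge, taking their metals along. So acidify to pH 2 with clean HCl before loading. Some complexes dissociate, but you retain about four times the carbon. Multiply that gain by the change in metal per carbon: copper's halves, so its yield doubles, while cobalt's holds, so its yield quadruples. Copper's advantage vanishes by mid-estuary. These factors rest on few waters, so try both pH values on yours. Acid may also rearrange metals, so give some mussels an unacidified extract.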